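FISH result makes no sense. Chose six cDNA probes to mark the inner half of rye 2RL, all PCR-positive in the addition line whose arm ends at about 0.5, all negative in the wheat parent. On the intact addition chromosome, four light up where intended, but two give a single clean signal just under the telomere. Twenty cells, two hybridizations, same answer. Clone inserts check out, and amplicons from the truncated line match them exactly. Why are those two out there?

Those two genes probably really are near the telomere, and your truncated line has kept the tip of 2RL. An interstitial deletion, with the end rejoined to the proximal part, would look like an arm broken at 0.5. Your PCR shows that the sequences are present in that line, but placing them in the inner half assumed a simple terminal loss. A small distal fragment translocated onto a wheat chromosome would give the same result.

The other serious possibility is duplication. PCR could be detecting a proximal copy while FISH sees a larger target, such as a tandem cluster, near the tip. The exact sequence matches and single signals make that less likely, though a recent duplicate could be identical over a short amplicon.

First, BLAST all six against the Lo7 and Weining rye assemblies. Single distal hits for the two would point to a rearranged stock, whereas both proximal and distal hits would favour duplication. If you can get them, also run the PCRs on at least two independent lines broken further out on 2RL, one just beyond 0.5. A proximal copy should be present in all of them, so losing just these two products would point to a retained fragment in your line.

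The deciding experiment is to hybridize the two probes to the truncated line, with a well-behaved probe in a second colour and the intact addition alongside. Signals at the end of the short 2RL mean it kept distal material, and signals on a wheat chromosome mean a translocation. No signal, with the controls working, suggests a copy too small for FISH to see. Reprobe with rye genomic DNA and the subtelomeric repeat pSc200 or pSc250 to look for the original tip, though a retained fragment need not include those repeats. The ordinary telomere repeat won't help, because healed breaks carry it too.

If the assemblies show only proximal copies, check whether your intact addition carries an inversion by probing the donor rye, especially if the two stocks have different origins.

For now, use the four good probes and choose replacements by assembly position, checking each on the intact chromosome. Also revisit anything else you mapped as proximal using that line alone, since some of it may be distal too. When mapping by deletions, call a marker proximal only if the less deleted lines carry it as well.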